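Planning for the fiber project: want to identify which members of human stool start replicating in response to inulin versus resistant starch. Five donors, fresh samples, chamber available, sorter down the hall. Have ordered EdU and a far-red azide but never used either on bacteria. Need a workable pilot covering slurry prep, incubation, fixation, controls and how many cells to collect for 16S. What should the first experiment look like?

Start with one donor and establish labeling before committing all five.

In the chamber, suspend fresh stool at 10% in reduced PBS with 0.05% cysteine and strain through 40 µm mesh. Dilute to 1% in a buffered, pre-reduced basal medium low in yeast extract, which supplies competing nucleosides. Diluted fecal water alone may not support enough replication to label.

Set up duplicates with 0.5% inulin, 0.5% resistant starch, no carbohydrate, and glucose as a positive control. Don't autoclave the starch, as that changes its resistance. Incubate at 37°C and give separate aliquots three-hour pulses of 20 µM EdU starting at 0, 4 and 10 hours, since starch responses usually come later.

Wash, fix in cold 50% ethanol, and store at minus 20°C. Ethanol preserves DNA for PCR better than formaldehyde. Wash again, click for 30 minutes with about 5 µM azide and fresh ascorbate, wash well, and counterstain with SYBR Green. Include clicked no-EdU samples for gating, cells killed before EdU, labeled E. coli, and stool pulsed in reduced BHI broth. If stool labels only in BHI, suspect your basal medium. Keep broth out of the fiber tubes, where it could mask the response.

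Aim for 500,000 to a million cells per positive and negative fraction. Sequence these alongside presort samples, sheath fluid and extraction blanks, checking first that clicked cells amplify, because copper damages DNA.

Starch degraders cling to granules, so vortex hard before the final straining and sequence the retained particles too. Some taxa, including some Bacteroides, may not incorporate EdU, so if one expands without labeling, follow it by qPCR or try BONCAT.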